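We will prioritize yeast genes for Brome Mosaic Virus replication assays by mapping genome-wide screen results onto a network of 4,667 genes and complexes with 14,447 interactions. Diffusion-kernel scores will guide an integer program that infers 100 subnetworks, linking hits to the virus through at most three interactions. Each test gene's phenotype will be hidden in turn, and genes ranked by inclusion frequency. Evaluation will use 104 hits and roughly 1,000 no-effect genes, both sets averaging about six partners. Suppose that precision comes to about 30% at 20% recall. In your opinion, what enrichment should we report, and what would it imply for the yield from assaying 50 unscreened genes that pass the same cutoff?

Network methods favor highly connected genes, which can inflate performance when hits are hubs. Here both sets average about six partners, as does the whole network, so connectivity is an unlikely explanation. The baseline is 104 of about 1,104 genes, or 9.4%, so report roughly 3.2-fold enrichment at 20% recall. That corresponds to about 21 hits among 70 selected genes. For 50 unscreened genes passing the same cutoff, the projected yield is about 15 hits, compared with about five from random picks. Sampling variation alone makes roughly 8 to 22 plausible, and the projection assumes that unscreened genes have a similar underlying hit rate. That is a worthwhile gain for prioritizing assays.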